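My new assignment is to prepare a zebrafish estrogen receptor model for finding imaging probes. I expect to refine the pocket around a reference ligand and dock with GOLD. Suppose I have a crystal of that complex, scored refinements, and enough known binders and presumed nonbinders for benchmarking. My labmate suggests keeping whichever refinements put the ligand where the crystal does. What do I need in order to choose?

I need to test that rule first. In β2-adrenergic and adenosine A2A receptors refined around ligands and screened with ICM, some models preserving the crystal pose screen worse than the crystal, and some departing from it screen better. My protein and program differ, but the same behavior here could cost me my best pocket.

I'll cluster the top 25 refinements by residue contacts, using 1 − (contacts in common / contacts in either) with a cutoff around 0.6. Then I'll screen the crystal, four models that pass the rule and four cluster leaders that fail. Each group's champion will be chosen on half the benchmark and assessed on the other half, with bootstrap resampling to gauge noise.

My labmate asks, "Can we count on the clustering? What if it gets us nowhere?"

In those two receptors it usually finds something better than the crystal and beats picking by score. For zebrafish and GOLD, it is only the first thing to try if the rule fails. If the crystal wins, we use the crystal. Otherwise, a win or tie for passing models keeps the rule. If a rejected model wins beyond noise, we drop the rule and work through the cluster leaders.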